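Finding similar amounts of RNA in electrically pulsed and unpulsed vesicles, a hasty reader would decide that pulsing loads nothing. But the beads holding the vesicles also collect RNA, burying the difference under a shared background.

Likewise, a defective receptor can appear to bind the growth factor FGF1, because the agarose beads carrying it bind FGF1 themselves, for unknown reasons. In both assays, something included purely as a support takes up the molecule being measured.

**Exercise.**

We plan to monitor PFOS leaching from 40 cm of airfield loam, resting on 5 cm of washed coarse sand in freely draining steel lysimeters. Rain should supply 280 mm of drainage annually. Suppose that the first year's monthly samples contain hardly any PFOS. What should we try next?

**Solution.** The sand, like the beads, is a support with abundant surface to intercept a dilute solute. Here we sample the liquid, so the reading falls and mobile PFOS looks immobile. The retaining surface also differs: it is the boundary between air and water in drained pores, so cleaner grains won't help.

Each centimetre of drained sand delays PFOS by roughly 65 mm of drainage, an estimate uncertain severalfold. Our bed needs about 325 mm, exceeding the year's supply. Extract it with its pore water to look for the missing PFOS. Then rebuild with soil directly on fine stainless mesh over a perforated plate. That design is untested, so compare PFOS and bromide breakthrough under realistic unsaturated flow.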